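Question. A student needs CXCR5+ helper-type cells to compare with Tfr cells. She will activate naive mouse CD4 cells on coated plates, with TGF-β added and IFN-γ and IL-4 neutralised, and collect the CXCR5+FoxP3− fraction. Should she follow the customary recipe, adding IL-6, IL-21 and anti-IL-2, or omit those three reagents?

Model answer. These additions recall a known conflict, in which promoting one desired trait destroys another. When naive cells are meant to become CXCR5+FoxP3+, TGF-β induces both markers with the help of endogenous IL-2, and adding IL-6 plus IL-21, or blocking IL-2, erodes the FoxP3.

That conflict requires culture-induced FoxP3 which the experimenter needs to keep. Here TGF-β is needed for CXCR5, but the desired cells are FoxP3-negative, so there is nothing to protect.

She should follow the customary recipe. IL-6 and IL-21 encourage the follicular helper programme, while anti-IL-2 removes a brake on it. She can add all three at activation and sort the CXCR5+FoxP3− cells as planned.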